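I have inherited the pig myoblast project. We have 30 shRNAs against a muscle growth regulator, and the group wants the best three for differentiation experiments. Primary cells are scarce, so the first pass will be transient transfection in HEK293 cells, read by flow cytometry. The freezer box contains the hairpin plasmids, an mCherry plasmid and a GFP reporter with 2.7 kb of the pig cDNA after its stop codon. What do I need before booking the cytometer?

Above all, I need shorter reporters. Using one construct for everything looks fair, but an insert this long can understate knockdown, and sites farther from GFP tend to look weaker. Losing ten or twenty percentage points could push a good hairpin off my list. I will split the cDNA into native fragments of about 400–650 bp and test each hairpin against its own fragment.

First I'll map all 30 sites and skip stretches that have none. I'll set boundaries that keep sites near GFP, leave a few dozen flanking bases around each, and let neighbouring fragments share a site where possible. Each piece goes separately into the same backbone, in the sense orientation, directly after the GFP stop codon.

Then I'll co-transfect each hairpin with its matching reporter and mCherry. Baseline brightness may differ between fragments, so each gets its own empty-vector and non-targeting wells.

At 48 hours, I'll multiply percent positive cells by their geometric mean fluorescence to get a green index, G, and a red index, R. Percent knockdown is 100 × [1 − (G/G₀)/(R/R₀)], with G₀ and R₀ from that fragment's empty-vector wells. I want more than about 75%, with R/R₀ near one, since hairpins can change fluorescence nonspecifically.

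The size range rests on limited evidence from other sequences, so I should check it on ours. I'll plot knockdown against distance from the junction and compare hairpins shared between fragments. If distant sites lag or fragments disagree, I'll retest those sites nearer GFP. Gaps smaller than that disagreement count as ties.

Finally, fragments may fold differently from the whole message, so I'll save the myoblasts for confirming finalists against the native transcript.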